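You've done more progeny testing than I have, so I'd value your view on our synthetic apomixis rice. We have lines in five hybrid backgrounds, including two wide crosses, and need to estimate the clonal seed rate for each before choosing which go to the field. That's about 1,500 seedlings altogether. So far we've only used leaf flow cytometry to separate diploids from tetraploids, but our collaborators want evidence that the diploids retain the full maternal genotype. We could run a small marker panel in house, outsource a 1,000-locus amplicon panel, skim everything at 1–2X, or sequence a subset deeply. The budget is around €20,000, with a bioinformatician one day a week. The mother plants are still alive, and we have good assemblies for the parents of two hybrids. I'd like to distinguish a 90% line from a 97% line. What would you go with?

I'd outsource the 1,000-locus panel for all diploid seedlings, provided quotes leave about €5,000 for follow-up. It calls heterozygosity directly and needs little analysis, whereas 1–2X skims would stretch your bioinformatician.

- Check that each hybrid has at least 100 heterozygous markers covering all chromosome arms, and run mothers in duplicate at the seedlings' depth. Error rates might differ by background, making clones look nonclonal, so if a mother's duplicates consistently agree less well than the others, set her family's match cutoff separately.
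- Aim for 200 seedlings per line, giving about 80% power to distinguish 90% from 97%. With more than seven lines, screen 50 each, then concentrate on the best.
- Keep flow cytometry, counting tetraploids in the denominator, because they can match the maternal genotype.
- Sequence each finalist's mother and three to five progeny at 20–30X to catch smaller losses of heterozygosity.

If quotes run high, use 24–48 markers in house with the same sequencing follow-up. Compare seed set too before choosing field lines.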